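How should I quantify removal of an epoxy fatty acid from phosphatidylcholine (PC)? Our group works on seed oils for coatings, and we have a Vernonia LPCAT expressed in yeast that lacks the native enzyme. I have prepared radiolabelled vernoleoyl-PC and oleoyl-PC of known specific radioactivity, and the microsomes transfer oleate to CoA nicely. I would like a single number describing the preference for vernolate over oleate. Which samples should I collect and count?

The usual approach is to trap the label in a pool of unlabelled acyl-CoA and count that fraction, but this works only if both products last through the incubation. Ricinoleate shows how badly it can fail. Yeast microsomes break down its CoA ester some five times faster than oleoyl-CoA, albumin protects only oleoyl-CoA well, and the trap does not help. Almost all transferred ricinoleate becomes free acid, making the preferred substrate look like the poorer one. I cannot say whether vernolate behaves likewise, so test it and collect both pools.

1. Incubate vernoleoyl-CoA and oleoyl-CoA separately with empty-vector microsomes, using the assay's albumin concentration, and measure the free acid formed.
2. Load freeze-dried microsomes (about 40 µg protein) with 9 nmol of an equimolar mixture of your PCs. React for an hour at 30 °C with 200 nmol CoA, 1 mg albumin and 10 nmol unlabelled oleoyl-CoA in 100 µl phosphate buffer at pH 7.2.
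3. Include an empty-vector reaction and a reaction containing more of the CoA scavenger dithionitrobenzoic acid (DTNB) than there are free thiols.
4. Extract with acetic acid and chloroform/methanol, and discard nothing. Acid can open epoxides, so work quickly and take a vernolate standard through every stage.
5. Isolate and count each free acid from the chloroform by thin-layer chromatography.
6. Wash the upper phase and the albumin, which holds most of the acyl-CoA, three times with chloroform. Saponify, acidify gently, extract, separate and count.
7. Obtain each transfer value from (acyl-CoA dpm + free acid dpm − empty-vector dpm in those fractions) / specific radioactivity.

Your number is vernolate transfer divided by oleate transfer. Trust the free acid contribution if DTNB cuts it to traces, because a phospholipase needs no CoA. Leaving CoA out is not equivalent, as the microsomes regenerate it from the trap. If vernoleoyl-CoA proves stable, acyl-CoA counts alone will do for later runs.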